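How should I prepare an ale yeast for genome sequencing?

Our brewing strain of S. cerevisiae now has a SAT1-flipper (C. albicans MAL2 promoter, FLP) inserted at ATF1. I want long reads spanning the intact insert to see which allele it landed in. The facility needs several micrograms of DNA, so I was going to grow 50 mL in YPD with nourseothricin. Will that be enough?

I would harvest from plates instead. S. cerevisiae with that cassette grows poorly in nourseothricin broth, while an unselected flask may accumulate cells that have excised the insert you want to read.

Make plenty of patches on YPD agar with 10 or 75 µg/mL nourseothricin, whichever suppresses your parent strain and lets the transformant flourish. After one to two days at 28–30 °C, pool the scrapings for extraction.

The evidence is qualitative and comes from W303, so a small selective culture alongside will show whether your ale strain behaves similarly.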